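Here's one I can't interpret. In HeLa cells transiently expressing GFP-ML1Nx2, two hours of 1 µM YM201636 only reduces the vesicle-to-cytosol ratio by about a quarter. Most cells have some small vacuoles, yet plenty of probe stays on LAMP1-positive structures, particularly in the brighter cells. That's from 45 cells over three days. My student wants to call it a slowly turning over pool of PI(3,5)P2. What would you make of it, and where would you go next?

I wouldn't call it a slow pool yet. My best bet is that much of the remaining probe is bound independently of PI(3,5)P2. ML1Nx2's specificity has been questioned because it can stay on vesicles after PIKfyve inhibition, and retention in brighter cells points to overexpression. Incomplete inhibition comes next, since small vacuoles show that the drug is acting but not that depletion is complete. Abundant probe might also shield the lipid from turnover.

I'd go in this order:

- Plot the ratio against total GFP intensity in your existing treated and control cells, keeping the three days separate. If dim cells respond better, use less DNA and set an intensity cutoff in advance.
- Wash all dishes at least three times with complete medium before dosing, and check for particles afterwards. YM201636 can precipitate with leftover transfection reagent, which may have lowered your dose.
- Follow the same dim cells live for two hours with DMSO, 1 µM YM201636 or 100 nM apilimod. Greater release with apilimod suggests incomplete inhibition, while the same plateau despite strong vacuolation favours unrelated binding. Use a LAMP1 mask, since swelling distorts spot detection.
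- Compare a lipid-binding mutant of the probe at matched brightness. If it also sits on lysosomes, that signal isn't reporting PI(3,5)P2.

If the claim matters to the paper, measure the lipid over an inhibitor time course by radiolabelling and HPLC, or by mass spectrometry that resolves the isomers. For now, your student can report partial displacement of the probe.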